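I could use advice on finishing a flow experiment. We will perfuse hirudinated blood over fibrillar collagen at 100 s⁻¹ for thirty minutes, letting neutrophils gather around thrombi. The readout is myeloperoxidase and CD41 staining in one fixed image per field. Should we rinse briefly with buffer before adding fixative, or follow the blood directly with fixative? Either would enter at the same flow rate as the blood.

People often fear that rinsing will tear thrombi off, but buffer at the same flow rate exerts less shear stress than blood does.

Both options withdraw the supply that sustains a living response, which matters if that response must continue during measurement. In tracking experiments, washout makes neutrophils slower and directionless, probably because attractant release fades without arriving platelets.

You, though, are staining an endpoint. The cells will have done their migrating in flowing blood, and you need no further movement from them.

Take the usual route and rinse first, since that clears red cells and plasma proteins that fixative could trap as background. Use buffer containing calcium and magnesium until the channel clears, fix promptly, and stain as normal.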